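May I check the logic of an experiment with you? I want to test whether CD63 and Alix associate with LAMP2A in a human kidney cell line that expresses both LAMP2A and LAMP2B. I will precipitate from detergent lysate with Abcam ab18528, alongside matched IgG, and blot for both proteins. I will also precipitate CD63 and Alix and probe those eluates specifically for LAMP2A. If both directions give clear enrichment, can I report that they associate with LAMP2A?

Yes, that would be a sound reading. The antibody that causes trouble in this system is ab18529, which is sold for LAMP2B but precipitates substantial LAMP2A as well. Someone using it to claim LAMP2B partners has to look for LAMP2A in the eluate and leave shared hits unassigned if it exceeds background. You are capturing with ab18528, which shows no apparent cross-reaction. Your reciprocal pulldowns also approach the question from the other side, without relying on a tail antibody for capture.

Run it as a standard co-immunoprecipitation.

1. Lyse the cells in cold detergent buffer with protease inhibitors, clear the lysate thoroughly, and reserve a measured fraction as input.

2. Divide the remainder into equal portions for ab18528, anti-CD63, anti-Alix and the IgG controls. Match each control to the species and amount of its capturing antibody.

3. Incubate, wash and elute all the samples in the same way, so that differences between lanes do not reflect handling.

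4. Blot the input, ab18528 eluate and IgG eluate for LAMP2A, CD63 and Alix. This confirms that you recovered the bait and shows whether each partner exceeds background. Check whether your CD63 antibody needs nonreducing conditions, as many do.

5. Blot the reciprocal eluates for their own baits and for LAMP2A, with input and IgG lanes beside them. Keep the isoform-specific detection you have planned, since your conclusion names that isoform.

6. Repeat with independently prepared lysates, and use unsaturated exposures for comparison.

Your word "associate" is well chosen for co-precipitation, which covers both direct and indirect contacts. You are making no claim about what LAMP2B does or doesn't bind, so there is no reason to build an isoform knockout for this result. Go ahead, and if both directions show enrichment over IgG, report that CD63 and Alix associate with LAMP2A.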